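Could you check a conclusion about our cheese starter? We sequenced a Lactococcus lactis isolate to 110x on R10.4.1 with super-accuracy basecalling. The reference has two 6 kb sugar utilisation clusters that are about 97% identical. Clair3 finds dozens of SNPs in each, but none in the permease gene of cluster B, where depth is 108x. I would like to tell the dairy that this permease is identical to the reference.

Data like these can arise in two ways. The permease may truly match, or your isolate's many differences may be sending cluster A reads to cluster B and vice versa. Misplaced reads dilute a real SNP until a haploid caller drops it, while depth stays normal and neighbouring SNPs are still called.

Start by counting bases at every position in both clusters. Mixtures well above the noise in single-copy genes suggest misplacement, especially if one allele matches the other cluster.

Next, run Medaka with the model matching your basecaller. It may recover missing SNPs, although support for this advantage is slim. Agreement from most other callers means little because they can fail in the same way.

The deciding step is to select reads extending well into unique sequence, ideally on both sides of each cluster. Count them, confirm that the mixtures vanish, and compare each consensus with the reference. Lingering mixtures could mean another copy or a mixed starter.

Tell the dairy that the permease is unresolved until cluster B's own reads confirm a match.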